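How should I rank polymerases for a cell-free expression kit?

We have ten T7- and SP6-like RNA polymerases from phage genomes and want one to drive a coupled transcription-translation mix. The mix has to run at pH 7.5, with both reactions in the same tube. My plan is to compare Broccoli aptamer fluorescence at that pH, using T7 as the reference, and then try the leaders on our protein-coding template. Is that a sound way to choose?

Yes, your plan is sound, and ranking at pH 7.5 alone is right for this kit.

There is a case where a single-pH screen shortchanges these enzymes. Some mined relatives of T7 and SP6 give about two to six times as much short-aptamer fluorescence at pH 6.5 as at 7.5, and lose most of the extra by 7. Someone free to choose their reaction conditions should screen at both 6.5 and 7.5. Your mix has to run at 7.5, however, so signal available only at 6.5 is of no use to you.

I would proceed as follows.

1. Pair each polymerase with a promoter it recognises. Where its genome has promoter-like motifs, start with their consensus and a few variants. Spend your effort here, because a poor promoter can make a good enzyme look weak.

2. Set up the reporter reactions at pH 7.5. A 240-nucleotide Broccoli aptamer transcribed for 4 hours at 37 °C with 10 µM DFHBI-1T will do the job.

3. Put T7, with its own promoter, on the same plate so that you can see how each candidate compares with the established enzyme.

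4. Rank the ten by their fluorescence at 7.5 and take the leaders forward.

5. Transcribe your protein-coding template with those leaders and T7, again at 7.5. Run equal reaction volumes on a denaturing gel and compare the full-length bands. This matters because an enzyme can give a strong aptamer signal while most of its long transcripts are not intact.

6. Try the best performers in the coupled mix, as you intended. If yield of long message is your priority, stay with T7 until one of them matches it.

You can leave out the acidic plate and make your choice from the pH 7.5 results.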